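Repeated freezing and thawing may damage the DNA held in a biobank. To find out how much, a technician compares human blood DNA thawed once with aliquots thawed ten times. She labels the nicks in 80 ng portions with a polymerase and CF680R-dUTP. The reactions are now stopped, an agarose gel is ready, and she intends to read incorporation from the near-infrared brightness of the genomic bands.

Question 1. What should she do before loading?

Answer. She should spin every reaction through a P30 gel-filtration column and load the DNA-containing flow-through.

Question 2. Why is electrophoresis alone insufficient?

Answer. It separates free nucleotide, but the dye stock's fluorescent impurities can comigrate with genomic DNA. They inflate apparent incorporation and shrink the fold change caused by thawing.

Question 3. How can she tell that the cleanup worked?

Answer. Identically purified controls, containing full dye but lacking either DNA or polymerase, should be almost dark at the genomic position. Otherwise, she purifies again.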